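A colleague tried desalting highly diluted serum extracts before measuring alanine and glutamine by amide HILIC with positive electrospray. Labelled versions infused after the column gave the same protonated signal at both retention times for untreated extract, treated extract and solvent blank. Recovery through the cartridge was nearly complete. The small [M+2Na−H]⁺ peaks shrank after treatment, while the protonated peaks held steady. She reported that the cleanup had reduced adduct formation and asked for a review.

Her conclusion stands. When a heavy sodium band suppresses polar amino acids, as it can in concentrated plasma extracts, desalting may enlarge their adduct peaks, probably by restoring ionization. Area then becomes a poor guide to adduct formation.

Here, the infused signals matched the solvent blank even before treatment, so there was no suppression to relieve. With recovery nearly complete, smaller adduct areas do mean that a smaller fraction formed adducts. She can report that as written and continue quantifying the protonated ions as usual.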